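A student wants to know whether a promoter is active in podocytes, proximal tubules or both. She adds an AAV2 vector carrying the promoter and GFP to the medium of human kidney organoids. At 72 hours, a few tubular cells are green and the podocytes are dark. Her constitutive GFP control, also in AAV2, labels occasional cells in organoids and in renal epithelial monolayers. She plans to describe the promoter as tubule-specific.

**1. Do the dark podocytes support her description?**

No. Her constitutive control also leaves most cells dark, so they may never have been transduced. Its weakness in a flat culture shows that tissue thickness cannot be the whole explanation and makes the capsid the first suspect.

**2. What should she change first?**

She should try AAV6, which can take renal monolayer labelling from a small minority to nearly every cell and make most of an organoid fluoresce. AAV9 would probably be dimmer than her present vector. She should apply the constitutive cassette in AAV6 and AAV2 at 100,000 vector genomes per cell, using sibling cultures for counts. At 72 hours, she should compare positive live single cells, gated on untreated cultures.

**3. When can she interpret the promoter's pattern?**

She can do so once sections show that the control reaches both PODXL-positive podocytes and LTL-positive tubules, including those in the core. Organoid evidence is slight, and equal delivery across lineages is unproven. She should then retest her promoter in the validated capsid.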